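**Scheduling counts of preserved cells**

A hasty reader would rule out alkaline extraction for sequencing tuberculosis cultures, since alkali unpairs DNA and the library enzyme requires paired strands. Some alkaline kits nevertheless work well after clean-up. The explanation is unknown, and other extraction buffers do fail, so each needs a pilot.

The same reader would expect little collagen IV in mass spectra of tissue sheets dissolved with collagenase. It is actually a leading component, probably because its end domains survive and are easily detected. In each case, knowing what a treatment destroys does not tell us what remains measurable.

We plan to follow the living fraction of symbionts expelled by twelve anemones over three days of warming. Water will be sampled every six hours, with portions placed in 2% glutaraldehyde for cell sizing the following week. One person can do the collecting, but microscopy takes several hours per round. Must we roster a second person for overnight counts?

The extra shifts rest on the idea that a killing step leaves nothing to read, yet an assay may need just one feature that endures. Glutaraldehyde takes the place of the alkali or collagenase, and the feature would be resistance to dye entry. Writing it off could waste nights, while scoring preserved cells by shape would probably inflate viability.

Symbiodiniaceae fixed alive in 10% formalin reportedly still exclude trypan blue, whereas previously dead cells stain. This unexplained behaviour cannot be assumed for glutaraldehyde or long storage, so settle the roster with a pilot.

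1. Fix healthy symbionts, heat-killed symbionts and known mixtures in each of the two fixatives.
2. Store them for the longest planned delay.
3. Mix three parts suspension with two parts 0.4% trypan blue, and count after five minutes.
4. Look for brown healthy cells, blue killed cells and correct mixture proportions.
5. Use a fixative that passes, and count by day. Roster overnight counts only if neither does.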